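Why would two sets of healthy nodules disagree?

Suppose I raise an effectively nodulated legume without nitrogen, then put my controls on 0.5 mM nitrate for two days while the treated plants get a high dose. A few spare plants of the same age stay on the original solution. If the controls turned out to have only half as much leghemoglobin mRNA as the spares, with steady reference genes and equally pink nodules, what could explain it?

The first suspect is the nitrate in your control solution. In Lotus japonicus MG-20 raised without nitrate, two days at 0.5 mM can cut these transcripts by around a third to two-thirds, even though that dose permits nodulation. The repression there depends at least partly on the nitrate-response regulator NLP4, which may not be the whole explanation. In another legume, both the response and its mechanism would need confirming.

Pink nodules don't argue against it. Color reflects the protein, and a fall in mRNA need not mean that protein or fixation has fallen.

To find out, turn the spares into a properly replicated group. Give nitrate-free plants 0 mM, 0.5 mM or the high dose for two days, with a KCl group matching the highest KNO₃ concentration. Harvest at one age and measure each leghemoglobin gene against two stable references.

A control that is already repressed makes the high dose look weaker than it is, so calculate all changes from 0 mM and count 0.5 mM as a treatment.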